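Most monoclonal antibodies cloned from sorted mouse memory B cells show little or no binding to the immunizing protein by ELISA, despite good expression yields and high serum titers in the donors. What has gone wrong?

Most likely, the sort captured many cells that weren't specific for the protein. Specific memory cells are so rare that cells binding streptavidin, the fluorophore or a tag can dominate the gate. High serum titers don't vouch for the sort, because serum antibody comes from plasma cells, a separately selected population.

The next possibility is that the antibodies are specific but weak. Many memory cells, especially IgM and unmutated ones, bind a tetramer through avidity yet fail as soluble IgG. Third, coating may distort or hide their epitopes, which polyclonal serum readily masks. Finally, doublets or PCR contamination can yield mismatched chains that express perfectly well.

Before sorting again, test a dozen existing antibodies, titrating down from about 50 µg/ml. Compare directly coated protein, biotinylated protein captured on streptavidin, and the sorting reagent without antigen. Include a known monoclonal expressed in the same backbone, and confirm that the secondary recognizes it, since an anti-mouse reagent that works for serum may miss human constant regions.

Binding to the empty reagent identifies a sorting artifact. Binding only to captured antigen means you should change the ELISA format. If both are negative, multimerize the antibodies on beads and stain with the original probe alongside an irrelevant one, since specific rescue points to low affinity. Check the sequences too, as one identical chain recurring with unrelated partners suggests contamination.

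For the next sort, require binding to antigen in two colors and exclude cells binding a decoy with the same tag and streptavidin. Gate on live, single, dump-negative, IgD-negative, CD38-positive, GL7-negative B cells, favoring IgG-positive cells, and use an unimmunized mouse to judge background. Index sort so you can choose cells with strong antigen staining relative to surface BCR, and screen about twenty before scaling up.

If you simply need good binders, boost and sort germinal center cells or plasmablasts about five to seven days later.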